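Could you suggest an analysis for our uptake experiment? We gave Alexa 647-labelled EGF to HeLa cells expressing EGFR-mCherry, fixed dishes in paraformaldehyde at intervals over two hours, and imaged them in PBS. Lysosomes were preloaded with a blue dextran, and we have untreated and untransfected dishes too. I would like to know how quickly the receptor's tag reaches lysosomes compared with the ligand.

You can measure this from the images you have. With EGFP, I would first permeabilize at neutral pH, because that acid-sensitive tag can remain dark in lysosomes even after fixation. Your tag is mCherry, which stays fluorescent at lysosomal pH, so the extra step is unnecessary.

Outline the dextran-positive compartments, subtract background using your controls, and calculate the fraction of each cell's mCherry and Alexa 647 inside those outlines. Plot both fractions against time, taking untreated cells as the receptor baseline, and compare when the curves rise.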